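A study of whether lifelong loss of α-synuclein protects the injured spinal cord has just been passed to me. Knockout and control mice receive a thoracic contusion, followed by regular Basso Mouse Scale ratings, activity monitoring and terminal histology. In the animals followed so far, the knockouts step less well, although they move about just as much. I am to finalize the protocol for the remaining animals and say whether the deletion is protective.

Untreated ratings could mislead me, because these knockouts can lose about two points despite sparing more axons, probably through weak dopamine drive. Normal activity doesn't exclude that. I'll deliberately add a D1/D5 agonist: on days 7 and 14, both genotypes get rated blind before and 15 minutes after intraperitoneal SKF-81297, 1 mg/kg. If only knockouts improve, briefly and without moving more, their circuits probably survive but are underdriven. The test has little validation, so I'll check it against vehicle. Undrugged ratings will describe recovery, and histology will decide protection.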